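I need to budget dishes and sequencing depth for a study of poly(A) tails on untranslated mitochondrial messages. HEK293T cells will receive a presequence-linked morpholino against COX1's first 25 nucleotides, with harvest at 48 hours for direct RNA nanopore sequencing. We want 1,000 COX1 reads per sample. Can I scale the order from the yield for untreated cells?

PCR bias against long tails doesn't arise, since we sequence RNA directly. But I'm estimating the supply of a disabled molecule from its abundance when active, and cells needn't maintain the two equally. If blocked COX1 message becomes scarce, the treated samples will miss our read target, and their tails will describe only what remains.

That scarcity is a real possibility. In human cells, a 5′ COX1 morpholino can drive the mRNA down early and far without cleaving it. Whether stopping translation is the reason remains unsettled, given the disagreement between labs over ribosome inhibitors, so I need our own number.

Before ordering, I'll run qPCR at 4, 12, 24 and 48 hours against nuclear and untargeted mitochondrial references, and verify the block by labeling new proteins under emetine. I'll add an early harvest with synthesis already suppressed. Then I'll divide the planned depth by the fraction of COX1 mRNA remaining: a quarter left would mean four times the sequencing.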